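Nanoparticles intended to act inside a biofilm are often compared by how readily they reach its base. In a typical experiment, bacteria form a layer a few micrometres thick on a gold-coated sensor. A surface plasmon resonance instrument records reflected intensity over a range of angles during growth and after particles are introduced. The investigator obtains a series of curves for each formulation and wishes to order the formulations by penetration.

The most useful early quantity is R, the reflectivity at the dip minimum. The plasmon probes only the lowest 300–400 nm, where particles scatter or absorb light and make the dip shallower. The resonance angle θ is ambiguous, because particles raise it while biofilm loosening lowers it. It can fall for roughly eight hours with penetrating and nonpenetrating particles alike.

Begin with batches of similar size, composition and concentration, and include replicates and a particle-free control. Fit every dip locally for θ and R, avoiding any rescaling that erases depth changes. During growth, θ should climb, while R rises slightly and subsides. Inject when both have levelled off, and call this time t₀.

Calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀), subtract the corresponding control changes, and plot both against time. Order the batches by how large and how rapid their sustained rise in ΔR is, relative to control and replicate variation. An early negative Δθ establishes neither detachment nor failure to penetrate.

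Next, plot ΔR against Δθ. Penetration moves the trace upward, although it may initially head left, whereas weak interaction leaves it horizontal. Continue for 24–48 hours if possible, since θ eventually exceeding baseline supports basal accumulation.

Do not rely on the waveguide feature near the total internal reflection edge. At this thickness it can be faint and vanish as the edge rounds, which also happens during maturation.

As a check, fit a Fresnel model with separate basal and bulk layers, looking for an increased imaginary refractive index in the basal one. Expect poor fits in heterogeneous films. Confirm depth by confocal imaging, because restructuring can also increase R.

Support for this approach is narrow in both species and particle type, so establish timings in your own system. Small or plain silica particles may scatter too weakly for a flat ΔR to exclude penetration.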